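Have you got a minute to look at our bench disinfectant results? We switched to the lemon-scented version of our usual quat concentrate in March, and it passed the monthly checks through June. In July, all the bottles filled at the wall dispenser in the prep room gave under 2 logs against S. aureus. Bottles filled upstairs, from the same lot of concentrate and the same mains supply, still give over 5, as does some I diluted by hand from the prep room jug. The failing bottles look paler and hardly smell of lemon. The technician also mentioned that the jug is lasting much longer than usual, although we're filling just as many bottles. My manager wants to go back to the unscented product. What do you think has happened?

The prep room dispenser is almost certainly drawing too little concentrate. Pale, weakly scented bottles and a jug that lasts longer all point to overdilution, and your hand dilution shows that the concentrate is fine. The unscented product would probably fail through the same dispenser.

My best bet is a partly blocked metering tip or foot strainer, so rinse the strainer in warm water and fit a new tip of the specified size. Compare its color with the one upstairs in case someone fitted the wrong one, and avoid clearing it with wire, which enlarges the hole. Next, look for a kinked, cracked or loose pickup tube or a sticking foot valve, and replace anything suspect. Bubbles in the tube or liquid draining back between fills are the giveaways. Finally, low water flow weakens the suction, so if bottles fill slowly, check the supply valve and inlet screen.

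To confirm, weigh the jug before and after dispensing a liter with the tube primed, then repeat upstairs. At 1:64, for example, it should lose about 16 g. Quat test strips covering your working concentration will also show the difference in minutes, which should help persuade your manager. If new parts don't restore the draw, have the unit serviced or replaced.

Meanwhile, take it out of use, discard the solution it dispensed, and fill clean bottles upstairs or by hand. Replace or thoroughly wash and dry the affected bottles, since weak quat can harbor Pseudomonas. Disinfect the benches again and review any sensitive work since the June pass. Repeat the S. aureus test before returning the dispenser to service, then add a weekly strip check.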